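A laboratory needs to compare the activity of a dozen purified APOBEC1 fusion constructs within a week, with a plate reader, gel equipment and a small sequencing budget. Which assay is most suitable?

A gel-based deamination assay on a fluorescent single-stranded DNA oligo is the best first screen. APOBEC1 acts on DNA as well as RNA, and the assay is cheap, takes a day and reveals nuclease contamination.

Use a FAM-labelled oligo of about 40 bases with one cytosine, preceded by thymine, in an AT-rich setting. Incubate 100 to 200 nM substrate with a dilution series of each enzyme, roughly 10 nM to 1 µM, for 30 to 60 minutes at 37°C. Heat-inactivate, treat with uracil-DNA glycosylase, then cleave with 0.1 M NaOH at 95°C for ten minutes. Resolve on a 15% urea gel and compare constructs at equal molarity and final salt, below about 30% conversion. Include no-enzyme and no-glycosylase controls, plus a uracil-containing oligo to confirm complete cleavage. Order the oligos first, as delivery is the slowest step.

If the constructs are meant for RNA editing, test the best three or four on an apoB RNA fragment by RT-PCR and Sanger sequencing, since rankings on DNA may not carry over. Incubate overnight at 37°C in about 20 mM NaCl, counting salt from the protein stock, because even 75 mM can make a rat APOBEC1 fusion look inactive. This may not hold for every construct, so check one at 20, 75 and 150 mM. Peak heights are useful above roughly 5 to 10% editing.

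A fluorophore and quencher version in the plate reader is better for many conditions or if no fluorescence gel imager is available, although nucleases can give false positives.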